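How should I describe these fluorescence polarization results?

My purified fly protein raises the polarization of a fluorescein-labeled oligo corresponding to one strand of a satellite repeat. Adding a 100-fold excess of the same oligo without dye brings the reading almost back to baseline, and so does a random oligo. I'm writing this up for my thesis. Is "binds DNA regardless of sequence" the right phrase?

Measure affinities for each strand, the duplex and matched scrambles before you use that phrase. Your plate reader has only compared the DNAs you put in the wells, and the protein's best target could be the opposite strand.

A large dose of competitor also hides real differences. With limiting protein and saturating probe, the bound signal remaining is roughly 1/(1 + x/r), where x is the fold excess and r is the competitor's dissociation constant (Kd) over the probe's. A tenfold weaker competitor at your dose leaves about 9%. Polarization conditions often differ, so the exact figure will too, but abundance still makes up for weak affinity.

Label every DNA the same way, matching the scrambles for length and composition and including enough repeats for binding to plateau. Hold DNA well below Kd, titrate protein, and convert the readings to anisotropy. Fit the increase to ΔA = ΔAmax × P/(Kd + P), with P as protein concentration, and report ratios of apparent Kd values. Test any fusion tag alone as well.

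For now, write that it binds DNA, that excess unrelated DNA competes, and that sequence preference is unresolved.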